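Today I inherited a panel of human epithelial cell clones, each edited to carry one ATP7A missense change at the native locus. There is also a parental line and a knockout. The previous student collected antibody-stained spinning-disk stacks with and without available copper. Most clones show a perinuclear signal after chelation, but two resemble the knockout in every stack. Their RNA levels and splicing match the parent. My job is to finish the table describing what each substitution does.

What would I need before writing "unstable" for those two? I would need a measure of total protein, and these stacks do not provide one. Editing the native locus leaves expression at endogenous levels, where ATP7A shows up mainly by piling into the trans-Golgi network. Spread out, it could all be there and still look like the knockout. Since the RNA is fine, my working guess is dispersal, although the evidence for that default is thin.

I can check whether this microscope sees dispersed protein by opening the copper-loaded parental stacks. If those are nearly blank too, darkness tells me little about quantity.

The deciding experiment is a Western blot. I will load equal whole-cell protein from both clones, the parent and the knockout, then compare bands against a loading control. A parental-strength band goes into the table as "fails to concentrate in the Golgi", with no destination claimed. A weak band earns a comparison of growth at 30 °C and 37 °C, where more protein in the cold would support defective folding.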